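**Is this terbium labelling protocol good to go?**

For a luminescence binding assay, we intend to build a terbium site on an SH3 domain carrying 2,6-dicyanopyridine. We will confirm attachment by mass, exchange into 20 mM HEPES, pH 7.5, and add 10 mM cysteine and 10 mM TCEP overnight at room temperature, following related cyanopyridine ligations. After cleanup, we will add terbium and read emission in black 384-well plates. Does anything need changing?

**Best answer**

Most people would ask about cysteine oxidising overnight, but you have TCEP there to cover it.

The weaker point is that your conditions come from a chemical cousin of the reaction you are running. A rate depends on the whole molecules and their surroundings. Put a charge on a reactant, and a coupling that was easy in any buffer may become sluggish and sensitive to dissolved ions.

Cysteine has a charged carboxylate, and it reacts here less readily than aminothiols without one. You are also supplying it dilute, with no NaCl. The likely product is a protein with little or no finished chelator. Faced with dim wells, you could decide that the tag is a poor terbium sensitiser without ever having made it.

This condensation needs both salt and concentrated aminothiol. With 10 mM cysteine overnight, expect no addition in the absence of salt, and a single addition at 300 mM NaCl. Salt may act by screening repulsion, although that is untested, and the size of its effect could differ on your domain.

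Replace the overnight step with 30 minutes at 25 °C, using final concentrations of 50 µM protein, 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5. Take a second intact mass, and move into assay buffer only when it is 208 Da above the first.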